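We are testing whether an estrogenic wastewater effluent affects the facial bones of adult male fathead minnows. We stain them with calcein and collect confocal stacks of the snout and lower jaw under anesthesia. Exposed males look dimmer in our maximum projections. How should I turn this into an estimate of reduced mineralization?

Return to the unprojected stacks, because the missing brightness may belong to skin. Male fatheads carry breeding tubercles there, and estrogens can suppress them. In zebrafish, calcein labels the dead caps of such structures, with staining disappearing within a day of shedding and reappearing 7–14 days later.

Reslice each stack vertically, find the surface cones, and mask the whole epidermal layer, setting its depth fish by fish. Compare only the underlying bone at matched landmarks. I am extrapolating from zebrafish, so section a few stained snouts to see which tissues hold the label.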